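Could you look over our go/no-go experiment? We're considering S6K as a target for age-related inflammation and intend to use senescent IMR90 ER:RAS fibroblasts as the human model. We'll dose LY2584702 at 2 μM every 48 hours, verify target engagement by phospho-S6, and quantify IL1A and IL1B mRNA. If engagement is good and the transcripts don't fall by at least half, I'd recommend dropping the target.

That rule could discard S6K because of one compound. Here LY2584702 gives good phospho-S6 suppression but little cytokine reduction, while depleting S6K gives more.

Pilot drug against vehicle and combined S6K1/2 siRNA against scrambled, with identical timing and same-day cytokine and phospho-S6 readings. Add 25 nM Torin1 as a positive control acting on mTOR. Fix any dosing or control failure first.

Other inhibitors, or treatment in animals, may or may not show this gap. If only knockdown clearly beats its control in the two S6K comparisons, keep the target and judge each candidate compound on cytokines.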